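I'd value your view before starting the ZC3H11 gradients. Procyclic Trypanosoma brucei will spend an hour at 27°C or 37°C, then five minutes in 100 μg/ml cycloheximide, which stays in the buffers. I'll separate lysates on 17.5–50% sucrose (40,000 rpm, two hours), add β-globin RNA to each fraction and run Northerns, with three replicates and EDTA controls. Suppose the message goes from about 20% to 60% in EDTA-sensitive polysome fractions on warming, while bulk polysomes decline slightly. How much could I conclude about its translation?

Polysome profiling, familiar from yeast and mammalian cells, relies on cycloheximide holding ribosomes in place and on rapid sedimentation reflecting ribosome loading. Procyclic trypanosomes meet those requirements. Their cytosolic ribosomes are sensitive to the drug, and although transcription is polycistronic, mature messages are translated individually. The β-globin spike corrects for recovery between fractions.

Cycloheximide can allow extra ribosomes to collect near start codons while elongation is blocked. However, an arrested ribosome soon obstructs further loading, so the effect should be roughly one additional ribosome per message. To explain this result, it would have to move 40% of the transcript into polysomes specifically at 37°C, despite identical dosing and a decline in bulk polysomes. That is unlikely, especially if the message moves beyond disomes.

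Heat could also put RNA into heavy granules. In procyclics, however, prominent heat shock granules and polysome collapse are associated with harsher treatment, around 41°C. EDTA sensitivity is not perfectly specific, but together with the mild temperature it strongly favours ribosome association.

Finally, the percentage could rise through destruction of untranslated copies. Going from 20% to 60% by that route alone would require total ZC3H11 message to fall by two thirds, which would be obvious in input RNA or the summed, spike-corrected Northerns.

Barring such a loss, the result supports the conclusion that warming recruits ZC3H11 mRNA onto polysomes, roughly tripling the engaged share while general loading falls slightly. Selectively increased translation, most likely through initiation, is the reasonable reading. It does not establish exactly threefold more protein synthesis, which also depends on message abundance, ribosomes per message and elongation speed. The gradients can go ahead as planned, with pulse labelling needed only if a synthesis rate is to be claimed.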